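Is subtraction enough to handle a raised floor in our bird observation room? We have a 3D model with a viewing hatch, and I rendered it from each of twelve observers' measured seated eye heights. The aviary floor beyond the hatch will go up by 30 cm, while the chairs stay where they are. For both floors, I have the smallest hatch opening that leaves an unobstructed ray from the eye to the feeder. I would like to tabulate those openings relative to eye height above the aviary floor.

Most people would start by subtracting the floor rise, and here that is correct. Take each eye's height above the original aviary floor, subtract 30 cm for the raised version, and divide each opening by its matching height.

Subtraction becomes unreliable when people judge sizes in a displayed scene, because their perceived eye level can miss the vanishing point and drift upward with the floor. Your openings come from tracing unobstructed rays, so nobody's impression of eye level enters the result. Go ahead with the geometric table.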